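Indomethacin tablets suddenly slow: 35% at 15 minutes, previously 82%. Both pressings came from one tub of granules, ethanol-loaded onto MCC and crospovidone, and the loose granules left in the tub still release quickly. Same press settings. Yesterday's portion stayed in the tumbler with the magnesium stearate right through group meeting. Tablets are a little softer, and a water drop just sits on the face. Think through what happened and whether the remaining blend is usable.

This is almost certainly overlubrication. Prolonged tumbling spread the magnesium stearate into a water-repellent film over the granules, which explains the sitting drop and slow release. The film also weakens bonding, hence the softer tablets. The granules in the tub still release quickly, so the drug loading is fine.

The overmixed blend isn't usable as it stands, though it may be recoverable for development work. Anything in the tub that never went into the tumbler is good. I'd proceed like this:

1. Confirm the cause by blending a little tub material with your usual stearate level for two minutes and pressing at the same settings. Compare wetting, hardness, disintegration and dissolution with yesterday's tablets. A return to about 80% settles it. Check the weighing record too, in case stearate went in twice.
2. If the blend is worth saving, try diluting one part with three parts unlubricated granules. Add about 2% fresh crospovidone, mix briefly, and add no more stearate unless ejection demands it. This supplies clean bonding surfaces and routes for water, although the existing film remains.
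3. If wetting is still poor, try 0.5 to 1% sodium lauryl sulfate in a small portion. Adjust tablet weight for any additions, and treat it as a different formulation.
4. Regranulating can break up the film, but it's a last resort. Ethanol would redissolve some indomethacin and could change its solid form, so you'd need to recheck that and residual solvent.

Accept reworked material only if it matches the original dissolution profile and passes hardness, friability and content uniformity. Pressing harder won't rescue it and may slow release further. If the tablets are for stability or in vivo work, or the amount is small, discard the blend and use fresh granules.

For future batches, add about 0.5% sieved stearate last and tumble for two to three minutes on a timer that stops the motor. If mixing time is hard to control, sodium stearyl fumarate at 1 to 2% is more forgiving.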